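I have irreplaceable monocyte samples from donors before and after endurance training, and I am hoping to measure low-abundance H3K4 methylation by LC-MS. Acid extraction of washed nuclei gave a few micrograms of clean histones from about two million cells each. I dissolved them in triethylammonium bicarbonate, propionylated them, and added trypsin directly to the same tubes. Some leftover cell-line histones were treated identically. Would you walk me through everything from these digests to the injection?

Your next step is to label the peptide N-termini with phenyl isocyanate (PIC), and the dose depends on how the digest was made. Peptides extracted from a gel label incompletely with the ordinary recipe and are given 5% stock for 90 minutes. You added trypsin to clean, dissolved histones, so the ordinary recipe applies. The stronger one has not been shown to be necessary for such material.

Take the cell-line digest through these steps first.

1. Concentrate the digest to below 3 µl and top it up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate and confirm a pH near 8.5. Do not add acid yet.
2. Just before use, dilute 1 µl of PIC into 99 µl of acetonitrile to make a 1% (v/v) stock. PIC is toxic to inhale, so do this in a fume hood.
3. Mix 3 µl of stock into the sample, giving about 21 mM, and leave it for 60 minutes at 37 °C.
4. Add 8 µl of 1% trifluoroacetic acid. Dilute the acetonitrile so that the peptides will bind, and desalt on a C18 tip.
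5. Remove the elution solvent, redissolve in loading buffer, and inject. The label makes peptides more hydrophobic, so begin with 10–45% solvent B over 50 minutes, where B is 80% acetonitrile with 0.1% formic acid.
6. As routine quality control, search with +119.0371 Da as a variable N-terminal modification. For a few strong peptides, divide the labeled area by the combined labeled and unlabeled areas. Read this as an index, since ionization differs and short unlabeled peptides may be missed.

Should much unlabeled signal appear, look first at the pH and the age of the reagent. Otherwise, process the donor samples in exactly the same way.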